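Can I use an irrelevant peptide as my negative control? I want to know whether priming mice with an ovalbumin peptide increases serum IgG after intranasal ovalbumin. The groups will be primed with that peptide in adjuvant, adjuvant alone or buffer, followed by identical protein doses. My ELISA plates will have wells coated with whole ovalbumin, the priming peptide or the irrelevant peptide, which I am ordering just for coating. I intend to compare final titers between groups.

Yes. Unrelated peptides are a concern when animals are primed with them. At least one lowers mouse IgG titers after intranasal protein immunization about threefold, making an ineffective test peptide look beneficial. In those designs, the test group must exceed both the control peptide and adjuvant-only groups.

Your irrelevant peptide only coats wells. No mouse receives it, so it cannot lower any animal's response. Use those wells to check nonspecific binding, compare log titers by ANOVA, and judge priming against your adjuvant-only group as planned.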